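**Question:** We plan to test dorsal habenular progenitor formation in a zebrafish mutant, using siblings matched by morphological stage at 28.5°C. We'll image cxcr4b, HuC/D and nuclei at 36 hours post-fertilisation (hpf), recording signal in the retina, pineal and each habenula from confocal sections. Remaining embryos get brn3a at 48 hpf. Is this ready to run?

**Best answer:** People will ask whether the mutants are simply delayed overall, but you are matching stages.

Naming cells by a transcript is the subtler issue, since a second population expressing it can be mistaken for yours. Immunologists see this with NK1.1, which favours different T cell subsets in different mouse strains. With cxcr4b, the danger comes at 28 hpf, when the habenulae have barely begun expressing it and paired pineal neurons can make an affected mutant look normal.

For that confusion to arise, pineal signal has to be credited to the habenulae. You are looking at 36 hpf, when habenular expression is robust, and assigning it by anatomy, so the two are kept apart.

Run it as written. Compare left and right habenular cxcr4b with the siblings, which should essentially all be positive, and read brn3a at 48 hpf. Loss of both would support an early progenitor defect.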